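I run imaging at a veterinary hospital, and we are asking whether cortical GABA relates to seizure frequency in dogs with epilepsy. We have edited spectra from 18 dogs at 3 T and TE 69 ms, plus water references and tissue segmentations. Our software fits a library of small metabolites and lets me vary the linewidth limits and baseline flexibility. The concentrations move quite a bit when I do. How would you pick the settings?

Most people would loosen the settings until the residual went flat. However, your library omits macromolecules, roughly half the 3.0 ppm signal, and any unrelated feature at 3.2 ppm. Loose widths let GABA engulf both, probably exaggerating it and obscuring differences between dogs. A supple baseline can eat into the peak instead.

Above all, draw the averaged data with each component, the baseline and the residual. Choose settings that keep GABA off 3.2 ppm and the baseline level under 3.0 ppm, and tolerate leftover peaks.

Better still, model the macromolecules with a Gaussian centred at 3.0 ppm, scaled to two protons and 14 Hz wide at half height. Hold the baseline stiff, check again for spreading, and quote the sum with GABA as GABA+.

With many more dogs, you could compare settings by how well water-referenced values, uncorrected for tissue, rank-correlate with grey matter fraction. Eighteen is too few, so rely on the drawings. They will also show whether this behaviour, known mainly from healthy human brain, occurs in your patients.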